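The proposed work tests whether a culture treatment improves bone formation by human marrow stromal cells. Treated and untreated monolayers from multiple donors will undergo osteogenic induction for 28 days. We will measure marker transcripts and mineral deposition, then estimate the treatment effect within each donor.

Both arms will receive 3 mM sodium phosphate, pH 7.4, instead of β-glycerophosphate, whose phosphate release varies with donor, culture age and feeding and thereby shifts osteoblast markers. Acid extracts of layers washed in Tris-buffered saline will be assayed colorimetrically for calcium (o-cresolphthalein complexone) and phosphate (malachite green). Molar calcium-to-phosphate ratios well under 1.63 will flag probable precipitation, which infrared spectra can miss, and such deposits will not count as improvement. Because evidence is limited and mixed across laboratories, we will check that spent-medium phosphate remains stable in each arm.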